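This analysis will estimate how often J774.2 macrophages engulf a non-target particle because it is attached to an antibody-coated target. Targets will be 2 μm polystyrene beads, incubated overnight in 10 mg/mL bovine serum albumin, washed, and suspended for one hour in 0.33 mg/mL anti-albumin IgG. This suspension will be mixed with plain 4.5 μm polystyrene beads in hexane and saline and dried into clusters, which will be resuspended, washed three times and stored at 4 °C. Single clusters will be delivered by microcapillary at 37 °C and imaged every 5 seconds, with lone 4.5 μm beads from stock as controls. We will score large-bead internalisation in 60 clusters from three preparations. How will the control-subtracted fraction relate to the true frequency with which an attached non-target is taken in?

The obvious reading is that subtracting lone-bead uptake leaves the uptake caused by attachment. This requires the large beads in clusters to remain free of antibody.

However, the targets are not washed after the IgG step, so free antibody accompanies them into the mixture with bare polystyrene. A 4.5 μm bead needs roughly 0.2 pg for a monolayer, and each microlitre starts with 330 ng, enough for over a million beads. Polystyrene adsorbs IgG readily, drying concentrates it, and later washes will not strip it off. The large beads will probably become Fc receptor targets themselves, while the stock controls never meet antibody and cannot correct for this.

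Targets should therefore be washed before mixing, and large beads blocked with a protein other than albumin. Fluorescent anti-IgG staining should confirm that they stay uncoated, and lone large beads from the same preparation should serve as controls.

Without those changes, the fraction will probably overestimate bystander uptake, perhaps greatly, and is at best an upper bound.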